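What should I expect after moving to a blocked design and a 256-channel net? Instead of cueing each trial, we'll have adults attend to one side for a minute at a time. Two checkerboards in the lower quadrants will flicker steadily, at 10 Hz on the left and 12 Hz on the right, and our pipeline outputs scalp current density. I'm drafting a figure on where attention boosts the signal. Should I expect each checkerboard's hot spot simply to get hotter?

What stands out is your pairing of lower-field 10 and 12 Hz flicker with current density. In that arrangement, the hot spots are contralateral, but the attentional gain in evoked power and inter-trial coherence turns up ipsilaterally. For the left checkerboard, expect a right-sided maximum and look for a left-sided gain. Neither longer blocks nor extra channels will help if you read out only the hot spot, even one defined from pooled conditions, because the other hemisphere goes untested.

Subtract unattended from attended maps for every participant, keeping the frequencies and the two measures separate. Run a two-tailed cluster-based permutation test on the entire net. A thousand permutations is workable, with neighbours defined for your own layout.

Also compare the gain at each hot spot with the gain at the matching sites across the midline, both at the tag and in nearby bins. A power change spread through alpha with no coherence gain points to spontaneous alpha.

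Give your figure three whole-head panels per frequency, showing attended, unattended and their difference, and mark the clusters on the third.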